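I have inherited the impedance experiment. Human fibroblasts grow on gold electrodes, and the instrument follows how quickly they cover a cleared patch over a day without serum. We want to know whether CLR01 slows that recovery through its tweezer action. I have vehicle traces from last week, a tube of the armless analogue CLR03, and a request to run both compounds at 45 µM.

Dying cells would also keep impedance low, so I cannot assume my control is harmless. In serum-starved fibroblasts, CLR03 can lower viability beyond 16.7 µM, although CLR01 spares them at 50 µM. That boundary is only loosely established. I will first run MTT and count nuclei across both dilution series in my conditions, accepting doses that preserve 90% of vehicle values. Then I will pair the compounds where both pass, perhaps at 12 µM. If CLR03 fails at 45 µM, CLR01 there gets compared with vehicle, with viability checked and specificity left open.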